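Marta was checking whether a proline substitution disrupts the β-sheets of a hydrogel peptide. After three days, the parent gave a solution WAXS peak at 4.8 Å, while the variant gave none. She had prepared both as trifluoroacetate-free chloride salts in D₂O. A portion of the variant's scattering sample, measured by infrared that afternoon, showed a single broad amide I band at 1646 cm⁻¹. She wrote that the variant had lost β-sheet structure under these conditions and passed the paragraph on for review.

Start with the infrared spectrum, because it reports on conformation however the peptides are packed. The variant has one broad band at 1646 cm⁻¹, as expected for disordered chains, and no strong, narrow band near 1620 cm⁻¹. Marta's reading is right.

A missing 4.8 Å reflection misleads when sheets are still present but arranged in a lattice that gives no peak at the strand spacing. Such samples may instead show a peak around 6 Å, tentatively attributed to sheet stacking, and they keep their β-sheet infrared band. Here that band is absent, so there is no reason to invoke hidden sheets.

The spectrum also applies directly to the scattering result. It came from the same sample on the same day, so concentration, acidity, counterion and age all agree, and there was no trifluoroacetate to interfere.

The paragraph can go ahead as written, with the infrared spectrum shown beside the WAXS curves and the concentration and three-day age in the legend. This conclusion needs no aligned-sample diffraction or further analysis of packing.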